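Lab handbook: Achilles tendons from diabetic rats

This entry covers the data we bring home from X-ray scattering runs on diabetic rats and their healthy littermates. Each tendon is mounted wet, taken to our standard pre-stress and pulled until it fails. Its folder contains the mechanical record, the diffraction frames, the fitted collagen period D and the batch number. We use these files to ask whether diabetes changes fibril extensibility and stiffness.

1. Compare the groups' pre-stress periods, D₀, before normalising anything. A fibril that begins shorter registers more strain on reaching the same period. Intense laboratory glycation can remove 1–2 nm, but the shift in diabetes is uncertain and must be measured.

2. Weigh the difference against healthy extension to yield. If it is negligible, use (D − D₀)/D₀. Otherwise, graph stress against absolute D, because subtracting D₀ preserves the confusion.

3. Read D at the tissue's 0.2% offset yield so that endpoints match. Fit any split peak with two Gaussians, because it represents two fibril populations.

4. Report Δextension = ΔD_yield − ΔD₀ (diabetic minus healthy), with confidence intervals for every term and percentages second. This separates a shorter start from a longer finish.

5. Quote stiffness in MPa/nm, from the steepest slope of smoothed fibril stress against D, because modulus includes D₀. Fibril stress is tissue stress over fibril area fraction when matrix load is negligible.

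6. Put batch in the statistical model, since stresses vary between runs.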